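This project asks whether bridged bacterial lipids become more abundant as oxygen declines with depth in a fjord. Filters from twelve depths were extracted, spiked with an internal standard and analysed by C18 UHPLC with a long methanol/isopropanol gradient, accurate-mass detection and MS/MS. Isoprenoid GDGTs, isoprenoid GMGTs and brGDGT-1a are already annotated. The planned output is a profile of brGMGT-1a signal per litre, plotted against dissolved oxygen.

The profile depends on selecting the right peaks. We will inspect m/z 1019.994 first in the minute following brGDGT-1a, expecting two maxima roughly 0.4 and 0.7 minutes behind it, and then examine the remaining trace. Borrowing the early elution of isoprenoid GMGTs would risk false absences at every depth. Because these offsets rest on one method, we will check them with a characterised extract. Both peaks will be summed, normalised and plotted only after MS/MS shows suppressed loss of a whole alkyl chain, which distinguishes them from brGDGT-1b of identical formula.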